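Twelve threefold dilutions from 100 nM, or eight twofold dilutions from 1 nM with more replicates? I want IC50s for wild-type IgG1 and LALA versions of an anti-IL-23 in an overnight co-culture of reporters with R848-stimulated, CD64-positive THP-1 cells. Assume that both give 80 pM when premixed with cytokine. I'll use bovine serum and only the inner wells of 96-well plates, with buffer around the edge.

Best answer: Edge evaporation is a common reason to want extra replicates overnight, but your buffer border already addresses it. The choice turns on whether a range borrowed from a preincubated assay will hold once the target is being produced during the measurement.

When molecules keep emerging close to their receptors, a neutralizer has to compete for each as it appears. That probably demands much more of it than binding a fixed supply at leisure.

Your THP-1 cells will secrete for hours, so a series centred near 80 pM risks sitting too low. Its 1 nM top dose could be around the LALA midpoint, leaving you with half a curve and the false impression of a partial inhibitor.

In this co-culture, plan for a silenced antibody's IC50 to climb about tenfold, here to somewhere between 400 and 1,600 pM. Wild type should remain close to 80 pM, apparently because capture on the producers' CD64 makes up for the tougher conditions. Take the twelve-point series from 100 nM. It reaches below 1 pM and should cover both curves, but check that each has both plateaus before you accept its fit.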